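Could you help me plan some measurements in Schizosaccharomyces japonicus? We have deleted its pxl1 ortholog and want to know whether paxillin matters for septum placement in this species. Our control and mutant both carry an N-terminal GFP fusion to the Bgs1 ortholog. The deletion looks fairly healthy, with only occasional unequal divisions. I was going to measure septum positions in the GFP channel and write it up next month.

Build strains with untagged Bgs1 first. In S. pombe, GFP-Bgs1 partly corrects the sliding rings and septation defects of pxl1Δ, and reportedly eases an rng2 defect too. Controls are centered either way, so a mild phenotype in that background probably understates Pxl1's role. The pxl1Δ evidence involves a single construct, and you will need to test whether it extends to your species.

1. Culture control and deletion, each tagged and untagged, in independent replicates with other markers matched.
2. Score with Calcofluor White, which works in all four strains. Keep single and multiple septa as separate counts.
3. Plot percent offset, 100 × (L/2 − d)/L, where L is cell length and d runs from septum to nearest tip. Find the fraction above 10%.
4. Use the untagged comparison as your result.
5. Compute (tagged mutant − tagged control) − (untagged mutant − untagged control) with its confidence interval. Negative means suppression, and positive means aggravation.
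6. Confirm sliding by filming a ring marker about every three minutes from spindle appearance, leaving Bgs1 untagged. Check that marker against the unmarked mutant too.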